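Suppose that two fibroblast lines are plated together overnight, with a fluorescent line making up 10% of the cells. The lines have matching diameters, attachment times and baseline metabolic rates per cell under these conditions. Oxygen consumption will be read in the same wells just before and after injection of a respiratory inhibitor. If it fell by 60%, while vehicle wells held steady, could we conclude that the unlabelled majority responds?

Uneven seeding is no concern, because each well is compared with itself. The inference does, however, rely on numbers of cells to divide up a shared rate. This misleads when each minority cell does far more than each majority cell. In overnight adult rat dorsal root ganglion cultures, for instance, 10% neurons can supply most of the respiration and acidification, probably through sheer size, which is checked by assaying sister wells with the neurons washed out.

No such inequality exists between these fibroblasts, which match in both size and baseline activity. The fluorescent line accounts for about a tenth of the starting rate, so silencing it entirely would remove only that tenth. At least fifty of the sixty percentage points must come from the other line. Run the mixed wells as planned, and read such a fall as a response of the unlabelled majority.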